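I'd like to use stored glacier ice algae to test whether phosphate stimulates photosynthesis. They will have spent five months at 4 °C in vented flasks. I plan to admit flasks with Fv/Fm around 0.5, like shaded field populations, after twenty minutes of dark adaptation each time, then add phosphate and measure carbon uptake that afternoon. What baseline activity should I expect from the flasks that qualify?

Most people would ask about uneven dark adaptation, but your fixed twenty minutes takes care of that. My concern is that the entry test comes before the demanding part of the job. Whatever passes an early inspection can still fail a later requirement, so such inspections overestimate performance. Tiny channels cast in a water-softening plastic can copy their mould beautifully, yet lose much of their depth during soaking and heat sealing, and carry less flow than predicted.

Your early inspection is Fv/Fm, which gives the potential efficiency of whatever photosystem II still fluoresces. The later requirement is sustained electron flow in light. Your baseline could therefore be far below field rates, even undetectable, and you might conclude that phosphate doesn't matter from cells that weren't photosynthesising.

After months of storage, these algae can hold a ratio of about 0.5 with no measurable electron transport, although how often is unknown. Before adding phosphate, run a rapid light curve on each flask, using nine 20-second steps up to about 3,500 µmol photons m⁻² s⁻¹. At each irradiance E, calculate relative transport as 0.5 × E × (Fm′ − F)/Fm′. Admit only flasks with a measurable response, and describe any untested flask simply as retaining variable fluorescence.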